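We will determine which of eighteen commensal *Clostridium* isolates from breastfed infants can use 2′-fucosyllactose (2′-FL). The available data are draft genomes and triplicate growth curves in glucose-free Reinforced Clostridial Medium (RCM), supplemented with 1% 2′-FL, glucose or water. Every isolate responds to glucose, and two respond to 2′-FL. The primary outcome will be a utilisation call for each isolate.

Because RCM can conceal 2′-FL use despite good glucose growth, negatives will remain undetermined until retested for 48 hours in both RCM and yeast-Casitone medium. We will measure residual sugar regardless of growth. Depletion with growth or acids above the matching no-sugar control, in either medium, will define use. Intact sugar in both, while a known user consumes it, will mean "use not detected". For negatives carrying a GH95 fucosidase, we will check for a secretion signal and a fucosyllactose transporter, trying further media if either is present.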